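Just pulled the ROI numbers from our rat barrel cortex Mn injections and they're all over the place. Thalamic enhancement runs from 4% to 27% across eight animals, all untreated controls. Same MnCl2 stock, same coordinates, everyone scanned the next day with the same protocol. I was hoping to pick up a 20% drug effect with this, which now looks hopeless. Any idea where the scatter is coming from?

My bet is the injections. Identical coordinates don't guarantee identical delivery, because reflux and partial clogs change the dose, and depth matters when the thalamic projection comes from layers 5 and 6. Plot thalamic enhancement against the enhanced cortical volume and its depth. If they track, use the injection measure as a covariate.

If they don't, look at the measurement. A whole-thalamus ROI dilutes a small, variably placed patch, so use a fixed-size ROI in VPM/Po and normalize to the opposite thalamus, which also removes much of the coil variation. Then check actual hours since injection, since "next day" can mean 16 or 30, and look for cortical damage in the weakest animals.

Next time, use a glass pipette about 1.3 mm below the pia, deliver 100 to 200 nL over 10 minutes while watching the meniscus, and wait 10 minutes before withdrawing. Add a quick scan an hour later to document delivery, set exclusion criteria beforehand, and fix the final scan at one interval. Choose it by piloting 6 and 24 hours, since direct targets can fade overnight as a small injection empties, though rats at this dose may differ from mice.

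It isn't hopeless yet. Your range suggests a coefficient of variation near 50%, which would need about 100 rats per group for a 20% effect, but 15 to 20% needs only 10 to 17. If you can't get close, try a crossover with injections about a month apart, confirming washout first.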